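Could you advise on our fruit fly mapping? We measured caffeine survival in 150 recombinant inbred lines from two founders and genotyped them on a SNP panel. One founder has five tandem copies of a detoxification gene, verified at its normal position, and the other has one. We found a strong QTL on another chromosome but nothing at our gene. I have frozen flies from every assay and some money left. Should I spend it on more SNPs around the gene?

Spend it on qPCR. More SNPs would only sharpen your picture of ancestry, while the array may have changed size between unchanged markers. Copy loss could then hide a real effect. I cannot predict whether your array is unstable, but your frozen flies can show you.

1. Measure copies in every assayed line against a single-copy reference gene, calibrating to the one-copy founder.

2. Plot copies per haploid genome by founder haplotype. Divide the difference in class means by four to get f. Under a linear effect, your scan needs roughly 1/f² times as many lines as it would with faithful inheritance.

3. Regress survival on measured copies within each genotype at the strong QTL. This is the decisive test, as dosage may matter in only one background. Report both confidence intervals, note sparse combinations, and check for a plateau.

4. Repeat among lines with the five-copy founder's haplotype to distinguish dosage from neighboring variants.

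5. Confirm in otherwise matched stocks of the responsive background, including a single-copy stock, and recount them when tested.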